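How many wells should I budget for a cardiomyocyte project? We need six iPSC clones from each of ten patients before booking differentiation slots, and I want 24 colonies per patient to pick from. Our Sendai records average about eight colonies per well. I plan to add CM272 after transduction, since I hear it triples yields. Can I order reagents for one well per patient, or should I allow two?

Budget for Sendai without CM272. The number of wells is colonies needed divided by untreated colonies per well, so 24 / 8 gives three per patient, or 30 overall. Add your usual margin for weak donors, and book differentiation on your normal timeline.

The approximate tripling applies to lentiviral and episomal delivery. Given after Sendai, the same compound can leave you with no colonies, so all ten patients could reach picking day with nothing to differentiate. A second treated well offers little insurance because it shares the cause of failure. CM272 turns on interferon response genes, and these probably suppress the replicating RNA that supplies your factors. The drug cannot reprogram anything alone.

If you need the higher yield without integration, move to episomal plasmids, dose after transfection, and establish a new baseline before costing it. Colonies will not arrive sooner.

This warning rests on little evidence, and the cause is unconfirmed. To check it, run three treated and three vehicle wells from one plentiful donor, following vector RNA and viability through week one and counting colonies around day 30. Keep those treated wells out of your delivery forecast.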